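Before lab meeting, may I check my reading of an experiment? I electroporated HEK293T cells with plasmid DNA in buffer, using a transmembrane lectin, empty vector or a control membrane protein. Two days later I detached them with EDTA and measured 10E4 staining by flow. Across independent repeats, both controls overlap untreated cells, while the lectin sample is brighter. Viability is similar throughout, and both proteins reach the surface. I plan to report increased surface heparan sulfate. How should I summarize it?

Your reading is sound, and the usual comparison with empty vector will do. An apparent increase can mislead when DNA is delivered with polyethylenimine, which draws heparan sulfate proteoglycans off the surface. A protein that opposes that loss can then outshine equally treated controls. You electroporated DNA without a carrier, and your controls sit at the untreated level, so there is no depleted baseline to explain the difference. Another delivery method is unnecessary.

Apply the same live, single-cell gate throughout and subtract background from each median. Within each repeat, divide the lectin value by the empty-vector value, and do likewise for the control protein. Average the log ratios, calculate a 95% confidence interval across independent electroporations, and convert back to fold changes. Plot every repeat, with untreated cells shown for reference.

If the lectin's interval is above 1 and the control protein stays near 1, present the result as an increase in surface heparan sulfate detected by 10E4. How the lectin produces that increase is a separate question for later experiments.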